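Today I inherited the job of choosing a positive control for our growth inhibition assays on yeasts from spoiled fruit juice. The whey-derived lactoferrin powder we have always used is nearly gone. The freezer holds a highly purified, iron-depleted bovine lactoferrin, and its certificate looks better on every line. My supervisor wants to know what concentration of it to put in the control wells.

I cannot get that concentration from the certificate. If our powder is rich in fragments and the replacement is intact, I might need around 16 times as much, despite its emptier iron sites. That estimate rests on few products, so I need my own comparison. I will check both for fragments on gels at 2 and 100 μg per lane. Then I will assay each untreated, depleted and iron-loaded, at remeasured protein concentrations up to 1,024 μg/ml. The depleted pair will show whether source matters, and each product's three portions will show what iron does.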